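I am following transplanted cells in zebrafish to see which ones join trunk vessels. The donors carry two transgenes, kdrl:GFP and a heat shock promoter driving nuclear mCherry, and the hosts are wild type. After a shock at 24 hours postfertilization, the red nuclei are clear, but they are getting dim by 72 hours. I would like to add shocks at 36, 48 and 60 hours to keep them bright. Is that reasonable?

Yes, add the shocks. Repetition becomes a concern when it drives a specification factor that normally acts briefly. With Etv2, for example, four inductions can erase the ectopic kdrl:GFP that one would produce. Your heat shock promoter makes only mCherry, which does not direct cell fate, so further pulses should simply replenish the label.

Heat for 30 minutes at 38.5°C at each planned age. Keep a few hosts unheated for the ordinary check on health and vessel growth, and count red nuclei within green vessels at 72 hours.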